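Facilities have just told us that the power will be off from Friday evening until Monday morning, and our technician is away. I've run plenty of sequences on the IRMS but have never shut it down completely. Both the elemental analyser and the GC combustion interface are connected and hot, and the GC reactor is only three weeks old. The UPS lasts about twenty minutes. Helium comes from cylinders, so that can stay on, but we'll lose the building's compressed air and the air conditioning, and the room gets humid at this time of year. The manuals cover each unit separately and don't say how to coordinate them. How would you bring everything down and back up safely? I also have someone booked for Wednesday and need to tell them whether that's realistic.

Do a controlled shutdown on Friday, with everything cold and helium still flowing. Tell your user that Wednesday is plausible but provisional, with confirmation on Tuesday afternoon and Thursday as the fallback. Beforehand, ask the manufacturer's service desk how your valves fail without air and whether the turbos vent automatically.

1. On Friday morning, back up and record the tuning, vacuum, flows and backgrounds.
2. Switch off the filament and high voltage, then close the source inlet valves while you still have compressed air.
3. Cool both units at their manuals' rates, allowing most of the day. Keep helium flowing through the reactors, with oxygen off. Slow cooling is your new reactor's best protection. Turn off the GC, source and inlet heaters too.
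4. Remove any liquid nitrogen trap and let it thaw with a route to vent. Close oxygen and reference gases, especially CO and hydrogen.
5. Once the source is cool, use the normal pump shutdown, venting with dry nitrogen if supported. Don't leave stopped oil pumps open to a vacuum, because oil can suck back.
6. Switch off the electronics and UPS, and prevent automatic restarts. Check helium at the outlets afterwards, since electronic controllers often close without power. If flow stops, shut that supply and cap the cold unit's vents.
7. On Monday, wait for stable power, dry compressed air and a few hours of air conditioning, as condensation endangers the high-voltage electronics.
8. Uncap the vents, restore helium and start pumping with the inlets closed. Purge and leak-check both peripherals before heating gradually. Once vacuum is good, run the source heaters overnight.
9. On Tuesday, open the inlet, confirm normal pressure and switch on the source. Check backgrounds, reference gas stability and linearity, condition the GC reactor as usual, then run standards, starting with Wednesday's peripheral.

High but falling mass 18 just needs time, whereas persistently high 28 and 40 suggest a leak, often at reactor fittings loosened by cooling.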